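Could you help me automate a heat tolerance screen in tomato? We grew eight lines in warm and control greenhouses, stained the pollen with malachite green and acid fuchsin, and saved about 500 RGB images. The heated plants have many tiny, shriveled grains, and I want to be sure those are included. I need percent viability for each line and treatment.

Count all grains in red, with a minimum area below your shriveled ones. Count viable grains in green, with a separate minimum just below the smallest viable grain in any line or treatment. Report 100 × green / red.

Reusing the low cutoff in green risks counting stained blobs, probably escaped cytoplasm, which add nothing to red and could make a line look consistently more tolerant. They occur in some grapevines, but I cannot say whether your tomatoes have them. Inspect what the higher cutoff removes, and verify each line and treatment by hand.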